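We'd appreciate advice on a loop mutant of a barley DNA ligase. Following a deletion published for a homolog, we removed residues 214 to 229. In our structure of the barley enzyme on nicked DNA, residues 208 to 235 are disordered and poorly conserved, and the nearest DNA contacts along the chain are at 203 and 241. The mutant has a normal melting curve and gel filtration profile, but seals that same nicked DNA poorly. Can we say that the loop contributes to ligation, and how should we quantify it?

Data like yours arise when a deletion removes something that helps an enzyme bind or convert its substrate, so that less product accumulates in a given time. The gel reports the combined effect of every residue removed. That becomes misleading when borrowed endpoints take in an ordered hinge residue that touches the substrate, because one lost contact then passes for a requirement for the whole loop.

Your cut lies entirely within the disordered, variable stretch. It leaves six disordered residues on each side and retains both flanking DNA contacts. You have therefore already spared the hinges, and there is no deleted boundary contact to restore. Go ahead with the ordinary comparison of mutant and wild type.

1. Prepare the two proteins in the same way and measure their concentrations by the same method, so that handling does not create a difference.
2. Dilute each over about a thousandfold range. Hold the nicked DNA, cofactor, buffer, temperature and reaction time constant, and include a reaction without enzyme.
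3. Calculate the fraction sealed in each lane as product divided by the sum of product and remaining substrate.
4. Choose a conversion that both proteins reach below the plateau. Divide the mutant concentration needed to reach it by the wild-type concentration, and report this as the increase in enzyme requirement.
5. Repeat with independent preparations, and present the spread alongside your melting and gel filtration data.

If the difference holds, your reading is sound: the loop's body probably contributes to sealing this substrate. Show the endpoints on your structure so that readers can see what was retained.

The result does not tell you whether the loop assists binding or a later step, which would take binding and kinetic measurements. Keep the claim to nick sealing by this enzyme, since other substrates and repair in the plant remain untested.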